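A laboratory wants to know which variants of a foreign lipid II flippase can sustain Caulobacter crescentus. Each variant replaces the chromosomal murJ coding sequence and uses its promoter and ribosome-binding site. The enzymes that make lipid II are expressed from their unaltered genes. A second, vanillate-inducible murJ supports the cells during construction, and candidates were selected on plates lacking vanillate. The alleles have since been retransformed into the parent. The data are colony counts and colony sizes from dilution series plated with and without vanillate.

The analysis follows from what a cell needs to form a colony. In a simple model, precursors arrive at rate s, and a variant provides transport capacity c. The cell grows if c exceeds a threshold T(s), which can rise with supply as untransported intermediates tie up the lipid carrier.

Selection thus establishes that c > T(s_selection). The laboratory wants to know whether c > T(s_native).

These statements can differ when an inducible promoter drives pathway entry. A weak variant may lie between the two thresholds. Similar polymer yields with the native flippase would not show that the thresholds are close, because those yields measure neither threshold. Such a design requires another test under native control.

Here, however, the precursor genes are unaltered, and vanillate governs only the backup flippase. The variants also have the locus, dosage and expression signals they will finally use. The two inequalities are the same, so ordinary plating efficiency answers the question.

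To derive it, suppose that a culture contains N viable cells per millilitre. Plating volume v at dilution d with vanillate gives about N × v × d colonies. Without vanillate, only a fraction E forms colonies, giving E × N × v × d. Therefore:

E = (titre without vanillate) / (titre with vanillate), where titre = colonies / (v × d).

Calculate E for every retransformed variant and for the native and unmutated foreign flippase controls. A value near one indicates that the typical cell survives withdrawal. A value orders of magnitude lower, like that of a failing control, suggests rare escapers. Read colony size alongside E, since slow growers can still plate efficiently.

Finally, delete the inducible murJ from passing strains to exclude leakage, and check growth, wall production and cell shape. Report the confirmed variants as supporting growth at native expression, with no discount for transfer.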